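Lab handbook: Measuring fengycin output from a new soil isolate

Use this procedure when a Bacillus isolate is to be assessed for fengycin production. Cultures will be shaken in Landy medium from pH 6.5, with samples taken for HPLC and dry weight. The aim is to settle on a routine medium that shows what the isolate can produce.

MES is the customary pick at this pH, but it inhibits mycosubtilin production in B. subtilis ATCC 6633, leaving roughly a sixth of the MOPS titer at 100 mM. Whether fengycin suffers likewise is unsettled.

1. Start replicate flasks at pH 6.5 with 100 mM MOPS, 100 mM MES or no buffer, because pKa cannot predict inhibition.
2. Track pH, biomass and each lipopeptide for at least 72 hours, since peaks may come at different times.
3. Compare peak titer and fengycin per biomass, to allow for growth differences. Adopt MES only if it equals or exceeds both alternatives on both. Otherwise, adopt the better alternative.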